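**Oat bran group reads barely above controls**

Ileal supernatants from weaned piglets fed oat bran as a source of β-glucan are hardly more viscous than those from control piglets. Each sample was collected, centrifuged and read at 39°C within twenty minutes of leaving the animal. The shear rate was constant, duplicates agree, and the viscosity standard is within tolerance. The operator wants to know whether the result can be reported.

Report the result as measured. Low readings are suspect when digesta has been frozen and thawed, which can hide almost all β-glucan thickening. Such samples, controls included, need measuring before and after 10 minutes at 80°C. These samples went from piglet to instrument within twenty minutes, so there was no freezing to correct for. Fresh, unheated readings are the preferred physiological measure. Compare the groups as usual, give the difference with its confidence interval, and state the temperature and shear rate.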